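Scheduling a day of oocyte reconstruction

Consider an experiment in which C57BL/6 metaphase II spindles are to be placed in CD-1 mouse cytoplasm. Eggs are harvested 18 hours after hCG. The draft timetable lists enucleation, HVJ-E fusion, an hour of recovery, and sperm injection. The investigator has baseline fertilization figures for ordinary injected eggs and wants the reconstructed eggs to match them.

This timetable risks losing eggs during recovery, because aspiration and even HVJ-E fusion can release metaphase arrest before any sperm is present. Reversing the sequence can keep fertilization near baseline.

Working in small batches, inject intact recipients clear of their spindles. Transfer them immediately to low-dose cytochalasin B (2.5 µM, 5–10 minutes), replace each spindle, and fuse without delay. Wash thoroughly, as lingering drug can prevent polar body extrusion.

The advantage is not seen in every laboratory. Confirm it by running both sequences and injection-only controls on eggs of equal age.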